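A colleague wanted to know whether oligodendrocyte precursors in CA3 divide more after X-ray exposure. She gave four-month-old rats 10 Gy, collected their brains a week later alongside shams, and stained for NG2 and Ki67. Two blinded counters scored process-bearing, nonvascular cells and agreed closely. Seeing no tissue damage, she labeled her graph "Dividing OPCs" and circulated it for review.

That label is premature. Dividing microglia can carry NG2 and keep their branches without any visible lesion, and they become roughly eight times as numerous under these conditions. Both counters would include them, so agreement cannot expose the likely inflation. She should stain both groups for NG2, Ki67 and Iba1 together, check the labeling around each nucleus in confocal stacks, and accept only nonvascular NG2+/Iba1− cells as presumptive OPCs. Until then, the graph shows proliferating NG2+ cells, which may include OPCs and microglia.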